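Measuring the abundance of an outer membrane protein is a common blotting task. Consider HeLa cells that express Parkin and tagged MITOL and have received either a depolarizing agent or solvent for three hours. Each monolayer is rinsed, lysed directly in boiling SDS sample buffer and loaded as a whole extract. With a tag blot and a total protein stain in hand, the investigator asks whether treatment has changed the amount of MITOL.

Ordinary densitometry is appropriate. MITOL needs special care in detergent-free fractionation, where it can escape into the supernatant, perhaps through continuing p97 activity. Here, boiling SDS denatures p97, and membrane-bound and soluble MITOL enter the same lane. Adding a p97 inhibitor to the buffer would therefore accomplish nothing.

Use an exposure within the linear range, subtract background and divide each MITOL band by its lane's total protein signal. Then divide the treated value by the control value for each independent experiment. This ratio measures the change in overall abundance.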